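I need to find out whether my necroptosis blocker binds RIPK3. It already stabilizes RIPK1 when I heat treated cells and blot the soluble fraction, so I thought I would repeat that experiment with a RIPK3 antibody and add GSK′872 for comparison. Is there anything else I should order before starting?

Order recombinant RIPK3 kinase domain from your species, and let it decide the question. Although GSK′872 binds that domain, expect it to look like vehicle in heated mouse or human cells. Without a responding control, an unchanged blot cannot exclude binding.

Run SYPRO Orange melts on the purified protein with vehicle, 30 µM GSK′872 and threefold dilutions of your blocker from 30 µM. Confirm with an ADP-detection kinase assay, using 1 µM GSK′872. Your blocker probably misses the domain if it neither shifts nor inhibits it while the reference does both.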